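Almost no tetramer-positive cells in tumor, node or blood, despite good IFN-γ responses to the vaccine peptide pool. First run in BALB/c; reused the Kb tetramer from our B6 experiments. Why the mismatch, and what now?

The tetramer is the wrong MHC allele for these mice. B6 mice are H-2b and express Kb and Db, whereas BALB/c mice are H-2d and express Kd, Dd and Ld. Their vaccine-specific T cells recognize peptides on those molecules, so your Kb reagent won't detect them. The pool still works because each strain presents whichever peptides fit its own MHC. Your IFN-γ results can stand, provided the controls were clean, but discard the tetramer values.

You'll probably need a different peptide as well as a different allele:

- First, find out which subset responds, since a pool response could be mostly CD4. Stimulate splenocytes for 5 to 6 hours with 1 to 2 µg/mL of each peptide, adding brefeldin A after an hour, and stain for CD4, CD8 and IFN-γ.
- Check IEDB for known H-2d epitopes in your antigen. If there are none, screen subpools and then single peptides by ELISpot, using about 250,000 splenocytes per well.
- For CD8 hits, use NetMHCpan to shortlist minimal peptides and likely alleles, then test a peptide titration. Confirm restriction with blocking antibodies or cells expressing a single allele before ordering.
- Titrate the new tetramer on vaccinated BALB/c spleen, with naive spleen and an irrelevant tetramer of the same allele as controls.

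Meanwhile, intracellular cytokine staining with the pool is a perfectly good readout, and may be all you need. It will miss cells that have stopped making cytokine, particularly in tumors, so adding CD107a or measuring CD137 after overnight stimulation can broaden detection. These are also the easier route if the response is CD4, because class II tetramers are more temperamental.

If your tumor is CT26, the Ld AH1 tetramer is readily available, though it measures the endogenous gp70 response and only tracks your vaccine directly if that epitope is included. Freeze any spare splenocytes from this run so you can map the epitope and validate the replacement without immunizing another cohort.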